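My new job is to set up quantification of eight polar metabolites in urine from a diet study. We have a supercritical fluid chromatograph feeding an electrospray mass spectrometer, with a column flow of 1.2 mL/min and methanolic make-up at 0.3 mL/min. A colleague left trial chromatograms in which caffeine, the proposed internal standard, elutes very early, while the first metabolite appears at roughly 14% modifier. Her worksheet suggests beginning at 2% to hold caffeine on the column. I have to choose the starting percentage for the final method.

I will start at about 10%, just under what the first metabolite needs. The 2% option retains caffeine better, but lets it elute when the mobile phase is nearly all CO2 and the spray is liable to pulse. I cannot count on the make-up to prevent that, and reproducible retention would tell me nothing about the areas.

The cost would fall on all eight metabolites. With independent errors, the relative standard deviation follows RSD(ratio) ≈ √(RSD(analyte)² + RSD(standard)²). If caffeine were three times as noisy as an analyte, normalising would roughly triple that analyte's scatter.

First, I will run my own scouting gradient to 50% modifier, using a hybrid-silica diol column at 40 °C and 20 mM ammonium formate in methanol. That should give narrow peaks, though it can miss some organic acids and amino acids, so I must account for all eight targets.

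Second, I will convert the earliest metabolite's retention time to a modifier percentage, taking off the gradient delay.

Third, I will set the start a few points beneath that value, which means 10% if the 14% holds up.

Fourth, I will make six injections of spiked pooled urine at that start and six at 2%, then tabulate RSDs for the standard's raw area, the metabolite areas and the ratios. Erratic early peaks with well-behaved later ones would implicate the spray, especially if the early UV areas are constant.

Fifth, I will inspect the resolution of the early metabolites and the standard's distance from the solvent front. A standard that sits in the front, or leaves ratios noisier than raw areas, gets replaced by one eluting among the metabolites. Urine contains dietary caffeine, so even if caffeine works I need its isotope-labelled form.

The 10% figure has only preliminary support, and I do not know how much it will help on our interface. It stays provisional until I have those replicates.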